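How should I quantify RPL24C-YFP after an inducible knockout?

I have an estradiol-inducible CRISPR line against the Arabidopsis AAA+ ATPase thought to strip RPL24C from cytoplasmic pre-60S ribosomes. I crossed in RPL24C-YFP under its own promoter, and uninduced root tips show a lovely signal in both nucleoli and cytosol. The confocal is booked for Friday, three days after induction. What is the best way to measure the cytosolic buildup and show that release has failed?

Change the reporter first, because you will probably see the cytosol get dimmer. Unlike its yeast and human counterparts, Arabidopsis RPL24C-YFP starts out strongly cytosolic and loses signal there when release fails. The microscope adds free and particle-bound protein together, so the total can drop while the trapped pool grows.

Use N-terminally tagged YFP-NOG1-1. It is normally nucleolar and, going by the order in yeast, cannot leave the particle until RPL24C has gone. Check that uninduced roots have a nearly dark cytosol and that 10 µg/mL leptomycin B holds the reporter in the nucleus. Then image induced and control meristems on day three with identical settings, and look for a rise in mean cytosolic intensity minus background. The imaging evidence is thin, so take your cutoff from the spread among your control roots.

Other maturation defects could also strand NOG1-1. To confirm retention, collect cytosolic 60S fractions from callus on sucrose gradients six days after induction. Mass spectrometry, normalized to total signal, should show more RPL24C, NOG1-1 and BUD20 than in controls.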